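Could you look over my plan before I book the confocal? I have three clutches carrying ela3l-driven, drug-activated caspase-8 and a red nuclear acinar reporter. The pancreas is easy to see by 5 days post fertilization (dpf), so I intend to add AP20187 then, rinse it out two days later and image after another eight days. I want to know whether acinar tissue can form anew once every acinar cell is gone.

Move the treatment to 7–9 dpf, using 5 µM AP20187. At 5 dpf the tissue is still dividing rapidly, and immature cells probably escape by expressing the transgene only after washout. Their regrowth would mask new formation, and your late image would not reveal this. Image on days 2 and 4 after washout too, each following 48 hours of EdU. Red, EdU-positive nuclei should be nearly absent. If they are common, delay dosing further. Expect a lag of about four days before recovery, apparently from ela3l-negative progenitors, though proving that requires lineage tracing.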